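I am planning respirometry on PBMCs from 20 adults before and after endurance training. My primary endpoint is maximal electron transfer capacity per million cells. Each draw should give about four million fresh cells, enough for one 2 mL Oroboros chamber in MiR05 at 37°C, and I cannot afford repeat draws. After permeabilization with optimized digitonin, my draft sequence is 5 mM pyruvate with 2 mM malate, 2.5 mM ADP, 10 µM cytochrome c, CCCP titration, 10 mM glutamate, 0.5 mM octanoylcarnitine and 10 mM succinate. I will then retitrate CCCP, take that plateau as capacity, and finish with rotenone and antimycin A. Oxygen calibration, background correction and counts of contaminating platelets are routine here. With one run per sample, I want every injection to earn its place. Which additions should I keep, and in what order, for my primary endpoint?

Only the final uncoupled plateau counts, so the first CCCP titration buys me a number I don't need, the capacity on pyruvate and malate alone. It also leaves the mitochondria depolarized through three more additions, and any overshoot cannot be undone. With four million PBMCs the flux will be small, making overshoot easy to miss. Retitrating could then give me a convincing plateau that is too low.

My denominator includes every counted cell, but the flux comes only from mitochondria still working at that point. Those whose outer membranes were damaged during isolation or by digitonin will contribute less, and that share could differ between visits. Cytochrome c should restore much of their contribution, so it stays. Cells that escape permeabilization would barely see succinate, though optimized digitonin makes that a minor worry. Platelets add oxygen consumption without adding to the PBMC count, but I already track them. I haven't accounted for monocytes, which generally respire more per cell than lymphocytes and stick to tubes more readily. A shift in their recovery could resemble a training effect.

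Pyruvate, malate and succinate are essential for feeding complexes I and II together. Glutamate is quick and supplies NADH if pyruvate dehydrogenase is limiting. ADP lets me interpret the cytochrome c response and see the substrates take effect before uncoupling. That leaves octanoylcarnitine. Could an extra fuel actually lower my plateau? It has little to add to a quinone pool already well supplied, but it is an amphiphile, and its metabolism draws on the free CoA that pyruvate oxidation also needs. I can't be sure either matters at 0.5 mM, but inhibition is a real risk. The rise after succinate would mask any loss, and I would record a depressed rate as the maximum, with no second chamber to expose it. Nor could I assume the same loss before and after training. It must stay out of the chamber while I measure capacity.

I'll run digitonin, pyruvate with malate, ADP, cytochrome c, glutamate and succinate, then titrate CCCP once in small steps. Rotenone and antimycin A will follow, giving the residual rate to subtract. I'll report the result as capacity with NADH-linked substrates plus succinate. My one added precaution is a differential count on the suspension entering the chamber, so that a shift in monocytes doesn't pass for a training effect.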